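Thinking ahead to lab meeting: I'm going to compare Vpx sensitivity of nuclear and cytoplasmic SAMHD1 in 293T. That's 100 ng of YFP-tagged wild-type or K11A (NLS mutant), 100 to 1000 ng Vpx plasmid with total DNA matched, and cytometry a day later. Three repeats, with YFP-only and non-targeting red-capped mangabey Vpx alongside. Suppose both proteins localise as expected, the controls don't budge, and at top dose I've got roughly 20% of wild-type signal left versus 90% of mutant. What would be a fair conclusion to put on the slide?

Let's follow a newly made SAMHD1 molecule. The wild type enters the nucleus, where Vpx links it to the CRL4–DCAF1 ligase, and it is ubiquitinated and destroyed, taking its YFP signal with it. K11A spends the same day mostly in the cytoplasm. The brief harvest before cytometry is unlikely to change either pool much.

Could the mutant survive because we removed a ubiquitin attachment site? For that to turn 80% loss into 10%, lysine 11 would have to be nearly indispensable. SAMHD1 has dozens of other lysines, and cullin ligases can usually use several, so this is unlikely. Could we have disrupted Vpx binding? The usual HIV-2 and SIVmac Vpx proteins recognise the C terminus, far from our substitution, so that is also unlikely. The steady controls argue against promoter competition or general toxicity.

We can fairly put this on the slide: "Vpx efficiently depletes nuclear SAMHD1, while cytoplasmic K11A is largely resistant (about 80% versus 10% loss at the top dose), supporting a need for nuclear localisation for efficient degradation." Restoring import of K11A with a heterologous NLS would be a good follow-up, and we would expect sensitivity to return.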